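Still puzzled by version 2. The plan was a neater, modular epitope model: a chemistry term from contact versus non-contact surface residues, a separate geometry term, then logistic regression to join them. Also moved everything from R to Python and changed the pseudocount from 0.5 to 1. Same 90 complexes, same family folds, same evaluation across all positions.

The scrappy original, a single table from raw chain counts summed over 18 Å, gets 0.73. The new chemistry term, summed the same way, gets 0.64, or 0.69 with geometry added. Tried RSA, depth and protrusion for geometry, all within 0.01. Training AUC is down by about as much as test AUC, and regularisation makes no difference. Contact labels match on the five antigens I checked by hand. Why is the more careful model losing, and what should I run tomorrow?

My best bet is the surface-only background. A table built against whole chains penalises typically buried amino acids, so summing it over 18 Å measures how surface-like or core-like a region's composition is. That pays off when you evaluate all positions. Your new table keeps only the much weaker contrast between contacts and other surface. RSA, depth and protrusion recover part of the loss, but probably miss that regional composition.

Training and test AUC falling together fits lost information. Tomorrow I'd run these on the same folds:

1. Rebuild version 2's table with all non-contact residues, including buried ones, as background. Change nothing else and refit. If the sum alone returns to about 0.73, that largely settles it. Keep that table for all-position scoring, and expect geometry to add only a little.

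2. Plot the old table against the new one, looking for stronger penalties on core hydrophobics, which would point to burial encoded through composition. A table with a negative mean also counts neighbours when summed, so subtract the composition-weighted mean from the old table and sum again. The drop shows what that offset contributed.

3. If the offset matters, try minus the 18 Å neighbour count, including buried neighbours, alone and in the regression. To stay modular, try a separate surface versus buried log-odds term, summed over the same radius. Use the neighbourhood mean for chemistry so that it stays distinct from density.

4. If the gap remains, run the exact original recipe in Python with pseudocount 0.5 and compare it with R residue by residue. Matching labels doesn't verify the neighbour lists, amino acid ordering or distance definition. Once it gives 0.73, change one thing at a time. The pseudocount should barely matter with 90 complexes.

Also compare both models on surface residues only, say RSA above 20%. If the gap disappears, the original's advantage was mostly rejecting the core, and version 2 is already as good at choosing between exposed sites. If the original still wins after these additions, keep its score as a feature in the regression.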